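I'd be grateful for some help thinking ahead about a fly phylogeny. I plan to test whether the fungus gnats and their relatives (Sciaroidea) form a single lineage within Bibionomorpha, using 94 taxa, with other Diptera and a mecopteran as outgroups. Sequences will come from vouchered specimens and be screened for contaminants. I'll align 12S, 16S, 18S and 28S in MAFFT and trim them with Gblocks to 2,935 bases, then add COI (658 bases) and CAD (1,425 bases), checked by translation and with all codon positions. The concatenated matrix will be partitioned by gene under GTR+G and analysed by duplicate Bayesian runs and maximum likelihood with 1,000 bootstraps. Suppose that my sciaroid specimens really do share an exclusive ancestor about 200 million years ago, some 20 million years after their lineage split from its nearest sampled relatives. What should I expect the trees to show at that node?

Let's draw the branch we need to detect: 20 million years of shared history, followed by 200 million years in which that record can be overwritten. We have 5,018 sites, of which about 4,300 are ribosomal or first and second codon positions. At a rough average of 0.0005 substitutions per site per million years, those would collect around 40 changes on the stem. Some will be erased, but with 94 taxa breaking up the later branches, a useful number should remain recognisable.

Now we consider the roughly 700 third positions, which will be largely saturated at this depth. Partitioning by gene makes them share a model with slower sites, but the gamma distribution lets them fall into fast categories, where they say little about deep splits. They should mostly add noise and distort branch lengths. To overturn our node, they would have to favour one particular wrong grouping consistently.

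That brings us to what else might differ between sciaroids and their relatives. If all are similarly AT-rich, the model largely absorbs it. If one family, perhaps the gall midges, evolves faster and shares a compositional bias with an outgroup, the error would not cancel, and both methods would inherit it. However, that attraction would have to outweigh the stem signal in conserved ribosomal sites and CAD, despite close relatives in the sample subdividing the long branches. We should think it likelier to lower support or shuffle families within the group than to expel one. A rerun without third positions would be a cheap check.

So we should expect both analyses to recover a monophyletic Sciaroidea, with a posterior probability at or near 1 and a lower but respectable bootstrap value, roughly 70–95%. Shorter branches among the sciaroid families may stay unresolved even when this node is well supported.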